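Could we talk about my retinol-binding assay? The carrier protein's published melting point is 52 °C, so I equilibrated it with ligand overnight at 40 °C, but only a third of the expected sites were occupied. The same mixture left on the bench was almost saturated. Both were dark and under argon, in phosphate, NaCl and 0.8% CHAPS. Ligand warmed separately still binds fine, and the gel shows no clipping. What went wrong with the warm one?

My best bet is that the carrier unfolded and aggregated at 40 °C because CHAPS lowered its melting point. The published 52 °C probably comes from a short scan without detergent, so check its buffer. At 0.8%, or about 13 mM, CHAPS is above its critical micelle concentration and can stabilise unfolded protein while drawing retinol away from the pocket. Even a mild detergent can take ten degrees or so off a melting point, which would use up nearly all your margin. The size and even the direction of the shift depend on the protein, so it needs testing on yours. Even a small unfolded fraction can cause a large irreversible loss overnight, and the chain would still look intact on a gel.

The other real possibility is a reversible shift in equilibrium. Binding often weakens on warming, and with micelles competing for retinol, occupancy could fall without any damage. This is more plausible if you measured the sample warm. If you used fluorescence, read everything at one temperature, since warmth itself lowers the signal. Your controls make ligand decay and proteolysis unlikely.

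To tell them apart, return the warm mixture to room temperature for as long as the bench sample needed, then measure again. Recovery points to a reversible effect, though that can include refolding. If it stays low, spin it and check the supernatant for protein loss, ideally by SEC, which also reveals soluble aggregates. Then hold the carrier alone overnight at 40 °C with and without CHAPS, cool it, match the detergent levels and add fresh retinol, alongside an unheated control. Loss only with CHAPS implicates the detergent, whereas loss in both means the protein can't tolerate that long at 40 °C.

For the next run, equilibrate at a controlled 20 to 25 °C, which you already know works. Sample at one, two, four and eight hours, since overnight may be unnecessary. If you need 40 °C, load at room temperature first and warm briefly, with CHAPS reduced to about 0.1%, or deliver retinol from ethanol at under 1% final. Measure the melting point in that exact buffer, with and without CHAPS, by CD or intrinsic fluorescence, because detergent interferes with dye melts. Keep long incubations below where the curve leaves its baseline, starting 10 to 12 °C under the measured midpoint.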